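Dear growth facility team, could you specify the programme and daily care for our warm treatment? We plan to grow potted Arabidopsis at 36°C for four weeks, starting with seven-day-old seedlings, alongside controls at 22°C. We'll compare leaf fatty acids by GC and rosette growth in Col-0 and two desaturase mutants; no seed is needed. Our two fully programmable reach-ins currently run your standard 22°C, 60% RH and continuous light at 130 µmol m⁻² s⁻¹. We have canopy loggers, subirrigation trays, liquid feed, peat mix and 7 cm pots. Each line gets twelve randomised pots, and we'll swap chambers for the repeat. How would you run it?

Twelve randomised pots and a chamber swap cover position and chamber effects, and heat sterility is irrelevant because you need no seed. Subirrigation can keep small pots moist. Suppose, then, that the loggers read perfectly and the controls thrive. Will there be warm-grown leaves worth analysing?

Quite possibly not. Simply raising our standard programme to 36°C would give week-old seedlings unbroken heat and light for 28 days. It would also give them much thirstier air. Our 60% RH means a vapour pressure deficit near 1.1 kPa at 22°C, but 2.4 kPa at 36°C. Can such small roots keep pace, however moist the pot? Going to 80% RH would halve that demand, at the price of some leaf cooling, and I can't settle that trade on paper.

The guidance here is empirical and rather thin. Potted plants can stall or die during weeks above about 32°C at ordinary humidity, yet can grow for about a month at 36°C when kept at 80% RH or more.

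I would run the warm chamber at a constant 36°C and no less than 80% RH throughout. Leave the controls on our standard programme, with the same lighting in both. Check pots daily, subirrigate and drain as needed, and feed weekly. Make sure the canopy loggers actually show 80% in the heat, and add a humidifier if they don't. Try spare Col-0 seedlings there for ten days beforehand, looking for new green leaves before you commit the full set.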